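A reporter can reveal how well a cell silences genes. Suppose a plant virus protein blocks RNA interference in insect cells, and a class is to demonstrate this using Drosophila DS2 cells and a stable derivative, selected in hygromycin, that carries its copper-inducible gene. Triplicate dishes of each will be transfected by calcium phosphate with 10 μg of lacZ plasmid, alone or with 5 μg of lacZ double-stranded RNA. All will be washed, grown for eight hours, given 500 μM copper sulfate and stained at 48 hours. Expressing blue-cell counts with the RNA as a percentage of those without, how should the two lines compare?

Let's start with the parental cells. Drosophila cells dice long double-stranded RNA into siRNAs and use them to destroy matching messages, without the general translational shutdown that it provokes in mammalian cells. We therefore expect the lacZ RNA to cut the blue count sharply. In the derivative, copper induces the viral protein, which should let more lacZ message survive.

Could stable transformation or hygromycin selection itself have weakened silencing? To fool us, it would have to disable much of a robust pathway across most of the population. Hygromycin acts on ribosomes, the resistance enzyme inactivates the drug, and survival gives no particular advantage to cells lacking Dicer-2 or Argonaute-2. Selected Drosophila lines ordinarily remain competent for RNAi, so this is unlikely. A line carrying an unrelated gene would be a useful confirmation. If the two lines simply differ in transfectability, dividing each by its own plasmid-only count largely cancels that.

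Next we consider timing. The RNA arrives at least eight hours before copper, so some silencing complexes may be loaded before much suppressor exists, and many suppressors act poorly on complexes already loaded. However, copper-inducible promoters usually leak somewhat, induction takes only hours, and the protein then has most of the experiment in which to act. A cell also needs only enough enzyme to turn visibly blue. We would expect this head start to limit the rescue without erasing it.

So the line carrying the viral gene should give the clearly higher percentage. As a rough illustration, parental cells might retain 10–30% of their plasmid-only blue count, while the derivative might retain half or more, probably falling short of 100%. The exact values depend on the suppressor's strength, but that gap is the demonstration that the viral protein inhibits RNA interference.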